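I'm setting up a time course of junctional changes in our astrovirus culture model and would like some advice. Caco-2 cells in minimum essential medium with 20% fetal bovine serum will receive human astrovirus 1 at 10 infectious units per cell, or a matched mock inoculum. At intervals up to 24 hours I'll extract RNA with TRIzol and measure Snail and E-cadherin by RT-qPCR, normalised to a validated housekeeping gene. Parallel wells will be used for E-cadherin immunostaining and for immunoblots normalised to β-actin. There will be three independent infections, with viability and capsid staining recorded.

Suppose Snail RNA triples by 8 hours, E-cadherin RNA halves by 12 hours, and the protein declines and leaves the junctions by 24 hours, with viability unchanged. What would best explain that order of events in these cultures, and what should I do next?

The sequence fits a known regulatory chain. Snail binds E-boxes in the E-cadherin promoter and represses transcription, so its RNA should rise first, E-cadherin RNA should fall hours later, and protein should follow as the existing junctional pool turns over.

One concern is that astrovirus needs trypsin activation, which 20% serum inhibits. This mainly restricts subsequent rounds of infection, however. With an already infectious inoculum at 10 units per cell, most susceptible cells should be infected at the outset, and capsid staining will verify that. Serum growth factors or residual trypsin could also affect junctions, but the matched mock shares those exposures.

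Another possibility is that astrovirus capsid disturbs junctions directly, with Snail rising in parallel or in response. This could contribute to relocalisation, but alone it explains the earlier fall in E-cadherin RNA less well. Unchanged viability argues against cell death as the cause.

The best explanation is therefore an infection-induced, Snail-associated repression of E-cadherin, consistent with an early epithelial–mesenchymal transition-like response. Timing alone does not establish that Snail is required, so the next step is to knock it down with two independent siRNAs, confirm loss of Snail protein, and test whether E-cadherin RNA and junctional staining are preserved at comparable infection levels. A TGF-β receptor inhibitor such as SB431542 would test a likely upstream signal, while UV-inactivated virus would test the need for replication. Vimentin, N-cadherin and transepithelial resistance would show how far the transition proceeds.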